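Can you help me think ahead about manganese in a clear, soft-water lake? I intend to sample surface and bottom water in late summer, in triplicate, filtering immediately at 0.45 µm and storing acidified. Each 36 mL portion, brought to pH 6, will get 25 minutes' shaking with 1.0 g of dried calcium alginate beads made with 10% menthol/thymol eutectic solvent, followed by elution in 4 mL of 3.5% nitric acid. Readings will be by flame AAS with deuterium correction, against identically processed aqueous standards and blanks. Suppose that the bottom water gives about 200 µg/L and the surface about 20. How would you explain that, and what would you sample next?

Competing ions or organic ligands could lower recovery relative to standards, but soft water supplies far less calcium than the beads already contain, and a clear lake has little organic matter to hold weakly complexing Mn(II). Neither plausibly explains a tenfold contrast.

The likely cause is summer stratification. Decomposition depletes oxygen at depth, manganese oxides in the sediment are reduced, and dissolved Mn(II) accumulates below the thermocline. In oxygenated surface water, manganese oxidizes and settles out.

Next, sample a depth profile of dissolved manganese and iron, with temperature and oxygen, plus sediment pore water. Repeat after autumn turnover, when the gradient should largely disappear.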